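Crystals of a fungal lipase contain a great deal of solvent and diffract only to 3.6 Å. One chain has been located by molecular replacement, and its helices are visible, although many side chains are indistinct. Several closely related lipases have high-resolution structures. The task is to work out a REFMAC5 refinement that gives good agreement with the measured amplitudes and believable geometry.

Set MAKE HYDROGEN NO first. Counting parameters suggests that riding hydrogens are harmless, since their positions follow from other atoms. Nevertheless, at worse than 3 Å they usually increase R free by about half a percentage point. This step is empirical, with no established cause. It comes from single-chain work in REFMAC5 5.8.0107 and says nothing about clashscore, so check your version with paired runs.

The rest follows from the data.

1. Disorder weakens high-angle diffraction, leaving too few reflections to determine all the coordinates. Restraints must supply the missing information. Resolution does not predict the best balance, so keep automatic X-ray weighting instead of fixing a small weight.
2. Similar sequences share local geometry. Therefore, take high-resolution homologues with at least 75% coverage and identity, ideally above 85% identity, and rank them by summed global and local r.m.s.d., lowest first.
3. Jelly-body restraints resist changes in current distances, including useful corrections. Leave them off for 40 cycles of ProSMART homologue restraints, with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2.
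4. Your protein also differs from its relatives. Remove the external restraints and relax the output for 20 cycles with jelly-body restraints at sigma 0.01.
5. The best reference is unknown beforehand. Repeat with the closest one, two and three, the most different one, two and three, and all together. Try backbone hydrogen-bond restraints and jelly-body restraints alone as well.
6. Fit and geometry need a common scale. Let c be the R free range divided by the MolProbity percentile range, or zero for identical percentiles. Minimise Q = R free + c × (best percentile − this run's percentile).

Expect a drop of roughly 2–3 points in R free, slightly exaggerated by selection. Confirm better Ramachandran statistics, rebuild from difference maps, and retry molecular replacement with other conformations if progress stops.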